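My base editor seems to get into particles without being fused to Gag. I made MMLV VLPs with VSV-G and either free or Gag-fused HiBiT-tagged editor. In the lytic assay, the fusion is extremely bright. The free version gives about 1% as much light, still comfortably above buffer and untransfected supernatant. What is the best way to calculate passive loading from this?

That 1% might contain no editor signal at all. These VLPs can luminesce in the lytic assay without a tag, and both your negatives lack VLPs. Make roughly three independent preps with untagged free editor, handle them identically, and read everything together. With buffer subtracted and readings in the linear range, take tagged signal minus untagged signal scaled to equal p30 by ELISA. Use your standard curve only if the excess tops three standard deviations of the untagged preps at that p30 input. Confirm a marginal result by blotting for the editor.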